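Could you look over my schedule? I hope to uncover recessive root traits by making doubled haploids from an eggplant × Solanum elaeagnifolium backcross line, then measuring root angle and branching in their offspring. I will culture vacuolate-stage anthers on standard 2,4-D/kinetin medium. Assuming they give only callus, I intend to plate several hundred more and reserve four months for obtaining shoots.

Your assumption of callus from properly staged anthers is what catches my eye. Some lines of this cross with that response produce embryos in about a month on another medium. Before committing four months, make the complete recipe: 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Split each bud's anthers between this and standard medium, treat them alike, and count embryos and callus separately monthly for two months. Confirm microspore origin with flow cytometry and markers. Switch if you get more microspore embryos, and otherwise regenerate the callus.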